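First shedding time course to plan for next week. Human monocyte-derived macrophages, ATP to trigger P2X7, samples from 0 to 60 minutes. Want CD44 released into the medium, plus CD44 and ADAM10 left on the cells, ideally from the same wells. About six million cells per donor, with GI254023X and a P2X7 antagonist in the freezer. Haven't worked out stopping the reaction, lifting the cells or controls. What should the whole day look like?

Use one well per time point, taking medium for a soluble CD44 ELISA and cells for flow. Seed 250,000 cells per well in 24-well plates beforehand. Run buffer and ATP at 0, 5, 15, 30 and 60 minutes, plus each inhibitor with and without ATP at 30 minutes. That takes 14 wells, leaving ten for key duplicates and staining controls.

In the morning, prepare ATP at pH 7.4 and chill your buffers. Wash the cells and preincubate for 30 minutes with 3 µM GI254023X, the antagonist or matched DMSO. Replace with 300 µL of warm, serum-free, low-magnesium saline containing the same drugs, since magnesium suppresses P2X7 activation. Add ATP to 3 mM, longest time point first, so everything finishes together.

Stop on ice and immediately collect the medium. Spin it cold and freeze it, keeping some fresh for LDH alongside a fully lysed control to distinguish shedding from lysis. Lift the cells in cold PBS with 5 mM EDTA for 15 to 20 minutes, which also inhibits metalloproteases, scraping gently if needed. Avoid trypsin, which cleaves CD44.

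After lunch, Fc block, stain for 30 minutes on ice with a viability dye, and acquire with FMOs. Include annexin V in calcium-containing buffer after washing out the EDTA. P2X7 exposes phosphatidylserine, which probably hinders ADAM10 clone 11G2 binding on apoptotic T cells and might here too. If annexin-positive cells stain dimly, check by surface biotinylation or with a validated antibody to another epitope before concluding that ADAM10 is lost.

Aim for three donors, and rehearse lifting this week. If recovery is poor, switch to temperature-responsive plates.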